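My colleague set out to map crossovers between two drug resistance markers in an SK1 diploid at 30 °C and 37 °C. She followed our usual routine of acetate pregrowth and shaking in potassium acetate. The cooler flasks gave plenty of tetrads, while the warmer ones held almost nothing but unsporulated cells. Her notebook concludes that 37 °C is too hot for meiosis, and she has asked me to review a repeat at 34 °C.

She should keep 37 °C and move the cells onto sporulation agar. The highest temperature at which yeast sporulates depends on how it is cultured. SK1 can nearly fail in flasks at 37 °C even though most cells form asci on plates, so dropping to 34 °C would abandon her question too soon.

I would grow three independent colonies overnight at 30 °C, each in 5 mL YPD, and omit the acetate pregrowth. Each culture is pelleted gently and taken up in 450 µL sterile water. She should spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, then wait ten days. The 30 °C control belongs on plates too, or a change of method could pass for an effect of heat.

Before mapping, she should count four-spored asci separately, since heat can increase incomplete ones, and dissect about 24 tetrads per temperature for viability. Direct evidence is limited to very few strains, so a parallel flask is a sensible check on her derivative.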